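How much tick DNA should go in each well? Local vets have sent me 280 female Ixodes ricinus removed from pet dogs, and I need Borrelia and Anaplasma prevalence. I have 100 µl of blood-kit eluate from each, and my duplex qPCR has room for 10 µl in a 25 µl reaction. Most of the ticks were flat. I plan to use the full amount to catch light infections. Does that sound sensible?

Use 2 µl, in duplicate. Once a tick has attached, its extract can block PCR despite a flat body and a blood kit. Some extracts lose one or both targets entirely while the rest look normal, so checking a few Cq values proves little. Spike both targets into 40–50 negative extracts spanning your feeding stages, and run 2, 5 and 10 µl against a spike-only control. Count dropouts for each target, and keep only a volume with none. Not every lab sees this effect, so let your own counts decide.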